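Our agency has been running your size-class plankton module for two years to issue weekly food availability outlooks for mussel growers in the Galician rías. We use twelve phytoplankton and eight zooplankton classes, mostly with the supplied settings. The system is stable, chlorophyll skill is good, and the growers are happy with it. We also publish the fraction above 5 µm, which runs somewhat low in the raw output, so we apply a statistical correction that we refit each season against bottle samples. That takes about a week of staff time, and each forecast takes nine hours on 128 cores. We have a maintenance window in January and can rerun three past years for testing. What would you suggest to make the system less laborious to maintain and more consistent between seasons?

I would use January to fix the size bias inside the model, aiming to retire the seasonal refit. Good chlorophyll with too few large cells most likely reflects the grazing balance. First check that you are comparing chlorophyll fractions on both sides, and splitting any class that straddles 5 µm.

Next, see whether all grazers share one low-prey refuge, which can overprotect small cells. If so, test feeding only on preference-weighted prey in excess of 0.012 V^0.27 mmol C/m³, with grazer volume V in µm³, then repeat with 0.025 as the coefficient. This scaling is provisional, so watch for overshoot and lost grazer classes.

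Then try raising the smallest grazers' maximum ingestion by 20% and 40%, and separately lowering grazing on large cells by similar amounts. If the bias appears mainly during upwelling relaxation, test slower diatom sinking too. Screen these in a box or water column setup, saving full runs for the best two.

Tune on two years and test on the third, comparing against your corrected product for both chlorophyll and size fraction, season by season. Run old and new together for a month before switching.

If retuning falls short, fit one permanent correction to the logit of the fraction, using all years and a smooth seasonal term or upwelling index. This needs only archived output, so it is also the best choice if January gets crowded. Either way, automate the bottle comparison and refit only when errors drift persistently.

Nine hours is workable for a weekly outlook, so I would keep all twenty classes. Merging them would mean revalidating a system your growers already trust.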